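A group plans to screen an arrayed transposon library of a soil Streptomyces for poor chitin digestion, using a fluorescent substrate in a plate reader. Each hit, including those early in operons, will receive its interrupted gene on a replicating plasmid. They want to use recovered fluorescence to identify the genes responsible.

Fluorescence reflects all the active enzymes in a well, and a transposon can silence several cotranscribed genes. Returning one gene can also restore a downstream protein, even in every independent transformant. Restoration is known for Cel48F in cipC-complemented Clostridium cellulolyticum, so check for it in Streptomyces.

Since the reader cannot distinguish one restored protein from two, immunoblot downstream products in the assayed wild-type, mutant, empty-vector and rescued cultures, loading equally and including supernatant. Accept hits whose relevant downstream proteins stay absent on sensitive blots. Where they return, require independent support, such as an equally polar insertion that spares the gene's function.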